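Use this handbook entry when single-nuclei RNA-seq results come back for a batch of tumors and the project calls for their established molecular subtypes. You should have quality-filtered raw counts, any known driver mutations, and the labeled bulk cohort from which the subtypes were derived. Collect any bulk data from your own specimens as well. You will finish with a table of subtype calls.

1. Mark neoplastic nuclei using both markers and inferred copy number, because diploid supporting cells can be mistaken for tumor.

2. **Sum only their raw counts for each tumor's main profile.** Although the reference is whole tissue, pooling everything does not dependably recreate it. Sampling, recovery and RNA content alter the mixture, and normal cells can draw tumors into the wrong cluster.

3. Keep a separate all-nuclei sum to reveal that pull. Skip patient integration, which can erase genotype differences.

4. Quantile-normalize each set to the reference's log values. For each gene, subtract the mean departure of genotyped tumors from their genotype's reference expectation. This removes platform effects while sparing biology.

5. Project into the unchanged reference embedding with its variable genes and centering, so that neighbors' labels apply. Disregard clusters defined by adjacent normal tissue, since they reflect contamination.

6. Resample when neoplastic nuclei are scarce, and withhold calls that flip, because small sums are noisy.

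7. Compare both profiles with matched bulk data. Other groups report mixed outcomes, and subtypes defined by stroma or immune cells may defeat this default.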